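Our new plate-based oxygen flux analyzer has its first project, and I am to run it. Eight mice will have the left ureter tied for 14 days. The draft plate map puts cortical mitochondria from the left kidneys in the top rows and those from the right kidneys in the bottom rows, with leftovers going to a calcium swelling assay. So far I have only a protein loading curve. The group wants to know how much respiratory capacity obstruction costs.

Every well on this map comes from an injured mouse. The right kidney will have spent two weeks doing extra filtration and receiving the same circulating signals as the left, and its mitochondria can be substantially impaired by then. The map would give me:

Left − right = (left − sham) − (right − sham).

If both sides lose equally, I read zero, however many wells I fill. So my first job is to get sham-operated mice onto the surgery schedule.

1. I will harvest the shams on day 14 too, isolate all three kidney groups together, and put each group on every plate at equal protein.
2. I will estimate obstructed versus sham, contralateral versus sham, and obstructed versus contralateral with confidence intervals, pairing the last within each mouse. The first answers the group's question. The right kidney counts as normal only if its interval against sham excludes a meaningful difference.
3. I will repeat that judgment for every readout, running both pyruvate plus malate and succinate plus rotenone. One can look normal while the other is depressed.
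4. For swelling, I will report absolute absorbance at 520 nm beside the calcium response, (initial − final)/initial. The fraction hides the baseline, and mitochondria that start swollen may barely respond.
5. I will include EGTA and cyclosporin A controls to see whether low absorbance reflects permeability transition, since purity also changes scattering. I will compare recovery too, without taking similar yields as proof of health.

The evidence for contralateral impairment is narrow, resting on isolated cortical mitochondria from male mice at one time point. It does not establish equal damage, swelling in the living animal, or a mechanism. Our own contralateral versus sham interval will tell me how much it matters here.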